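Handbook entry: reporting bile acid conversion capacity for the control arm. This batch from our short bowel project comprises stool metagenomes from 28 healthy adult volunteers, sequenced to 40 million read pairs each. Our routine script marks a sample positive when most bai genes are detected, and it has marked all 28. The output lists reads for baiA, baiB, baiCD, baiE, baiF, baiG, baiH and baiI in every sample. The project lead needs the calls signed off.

1. Recall when a majority rule misleads. In disturbed communities that have lost their producers, baiA, baiB, baiCD, baiF and baiH can still be detected, probably as homologs, and outvote a missing baiE. The warning sign is five common genes without the rest.

2. Look for that pattern in the output. Here every sample has baiE, the deciding marker, supported by both baiG and baiI. No call depends on the five less specific genes, so the script's answer stands.

3. Accept the positive rate. Most healthy adults carry the pathway, and detection throughout this group is unsurprising.

4. Keep the existing search settings. A wider reference set matters when negatives might be overlooked carriers, but this batch has no negatives to explain and needs no realignment for a presence call.

5. Sign off all 28 as positive after the ordinary review of blanks and read quality. Record the database version and cutoffs so the run can be reproduced. Describe the finding as genetic capacity, because sequencing does not measure how much bile acid is converted.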